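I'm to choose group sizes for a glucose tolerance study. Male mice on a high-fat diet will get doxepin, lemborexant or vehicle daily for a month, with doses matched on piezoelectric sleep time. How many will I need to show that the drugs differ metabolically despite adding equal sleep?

That "equal" rests on an indirect estimate. If my groups differ in something else that moves it, each gets its own offset. I remember this from calcium imaging, where recording fewer neurons lowers the estimate of how strongly activity propagates, so identical networks can look different.

My extra variable is probably motionless wakefulness, which resembles sleep to a sensor of movement and breathing. The evidence is thin, but doxepin is the drug more heavily overscored. I could end up dismissing duration when the lemborexant mice really slept longer, and more mice would only make me surer.

So a piezo match can't establish equal sleep at any group size. I'll first budget an EEG/EMG crossover covering all three treatments at our doses and dosing time, with washouts and balanced order. I'll size it to exclude total and NREM differences that are substantial against the gain, adjust doses if needed, and then power the glucose comparison.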